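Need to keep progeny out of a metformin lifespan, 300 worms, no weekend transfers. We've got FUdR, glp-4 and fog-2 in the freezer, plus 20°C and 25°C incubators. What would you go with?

I'd use FUdR at 20°C. It handles 300 worms without weekend work, keeps your usual genetic background, and has been used in much of the published metformin work.

Synchronize by a timed egg lay or bleaching, then move late L4s onto plates containing 50 µM FUdR. Earlier exposure causes developmental and vulval defects, while later exposure lets progeny through. Compare 0 and 50 mM metformin, with 150 worms each across five 60 mm plates, or use 100 each at 0, 25 and 50 mM if you haven't established the dose. Add both drugs to agar cooled to about 55°C, using the same FUdR stock throughout.

Start the L4s on a Monday or Tuesday so you can catch any escaped progeny before the weekend. Transfer to well-seeded plates that Friday and about weekly afterward, and score Monday, Wednesday and Friday. Code the plates for blind scoring, and censor worms that bag, rupture or crawl off.

Use live OP50, because metformin's lifespan extension depends heavily on bacterial metabolism and can disappear or reverse on killed bacteria. Both drugs inhibit bacterial growth, so seed with concentrated culture and check that the treated lawns will last through Sunday. FUdR also affects bacterial nucleotide metabolism, so confirm an important result without it.

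For that confirmation, or if you are studying bacterial folate metabolism itself, I'd choose fog-2 at 20°C. Pick females away from males as L4s and set up about 2.5 times the number you need, since over half of virgins can be lost to vulval rupture. This varies between labs, so check it in a pilot followed until death. Heavy censoring can bias the comparison, so also analyze with ruptures counted as deaths. One missed male can spoil a plate, so check for males and larvae before the first weekend.

I'd put glp-4 last. It needs development at 25°C for sterility, and both its missing germline and its mutation in a valyl-tRNA synthetase complicate the interpretation of a metabolic drug. It makes more sense for large screens where picking females is impractical.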